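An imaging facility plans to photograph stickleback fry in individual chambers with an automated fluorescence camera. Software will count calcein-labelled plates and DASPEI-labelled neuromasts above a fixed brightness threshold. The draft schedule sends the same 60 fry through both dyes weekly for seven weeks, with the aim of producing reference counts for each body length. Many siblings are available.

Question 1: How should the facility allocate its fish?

Use fresh fry for each DASPEI session, covering the whole size range, and keep the original 60 for weekly calcein alone. The fresh fry get 0.2% calcein in zebrafish embryo medium for 10 minutes and, one to two days afterwards, 0.025% DASPEI in embryo medium for 15 minutes. They are never restained. This design is workable, though not shown to beat the alternatives.

Question 2: Why doesn't automated counting make the draft schedule safe?

Software counts only what is labelled, and DASPEI marks neuromasts unreliably once developing sticklebacks have been stained repeatedly. A poorly labelled organ could fall below the threshold and be recorded as absent. The effect has not been rigorously demonstrated, and some labs' results differ from others'.

Question 3: How can the facility check this, and what should it decide?

It should restain a pilot group for all seven weeks, comparing counts and brightness weekly with stage-matched siblings receiving their first DASPEI under identical handling, anaesthesia and camera settings. If both decline, it should examine stage, handling and dye. If both label well and match throughout, reusing fry is reasonable. If only the restained fry decline, it should keep to one DASPEI exposure per fish.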